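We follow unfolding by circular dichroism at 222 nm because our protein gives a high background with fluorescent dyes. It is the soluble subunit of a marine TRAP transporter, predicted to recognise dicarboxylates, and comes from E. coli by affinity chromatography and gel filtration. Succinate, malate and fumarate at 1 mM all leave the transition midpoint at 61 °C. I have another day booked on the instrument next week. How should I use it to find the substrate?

Use it to repeat those three acids on thoroughly stripped protein. All are E. coli metabolites, and a tightly held one can travel through both columns. This problem lies in the sample, so it affects circular dichroism just as it does dye assays. Although theory predicts stabilisation by excess ligand even then, a real substrate can leave the midpoint unchanged and raise it by about 10 °C only after stripping.

1. Before your booking, dialyse against four fresh lots of buffer with brisk stirring. One round may fail because escaping ligand rebinds.
2. Melt treated and untreated protein without additions. A lower midpoint after treatment supports ligand removal.
3. Retest the three acids at 1 mM, followed by other dicarboxylates.
4. If none responds, unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm a cooperative transition and test again.
5. Confirm increases of about 2 °C or more by titration calorimetry.

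This approach rests on few proteins and may not rescue yours. Mass spectrometry can check directly for a bound metabolite.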